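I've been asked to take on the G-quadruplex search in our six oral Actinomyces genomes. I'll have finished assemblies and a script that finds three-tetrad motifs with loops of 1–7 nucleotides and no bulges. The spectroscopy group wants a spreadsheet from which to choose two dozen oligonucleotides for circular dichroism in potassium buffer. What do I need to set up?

Do I need shuffled controls? I would if I were claiming enrichment, since most oral genomes that beat a genome-wide dinucleotide null fail against one preserving composition in 1-kb windows. But this spreadsheet only supplies candidates for folding experiments. Whether an oligonucleotide folds in a cuvette doesn't depend on its genome having a statistical excess of motifs.

A plain scan is enough. I'll search both strands, export each match with its coordinates, strand and loop lengths, and send the list over labelled as predictions.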